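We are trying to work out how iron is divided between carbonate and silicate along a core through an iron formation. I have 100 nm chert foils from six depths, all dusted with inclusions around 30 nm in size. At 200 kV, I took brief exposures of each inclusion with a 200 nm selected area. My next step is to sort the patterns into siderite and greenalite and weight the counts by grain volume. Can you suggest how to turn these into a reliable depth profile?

Your inclusions are only about a third as thick as the foils, so each fills roughly 1% of the sampled volume. The patterns mostly describe quartz. Deleting its spots leaves double diffraction behind, and the resulting misassignments would carry into your profile.

Collect them again after letting the beam amorphize the quartz, which succumbs sooner than either mineral. That ordering rests on practical experience, so verify it on an unimportant inclusion. Calibrate, image textures and measure grain sizes beforehand.

For each target, save a starting pattern and illuminate the entire selected area, condensing gradually but never fully. Stop once a diffuse ring near 4 Å replaces the quartz spots. At unchanged tilt, true mineral spots stay put, while new ones at 2.97 and 2.53 Å suggest decomposition to magnetite.

Now tilt and index. Count siderite from 3.59, 2.79, 2.35 and 1.73 Å, and greenalite only from 7.2 Å layers together with the approximately 23 Å superlattice. Multiply each mineral's summed volume by its iron content per unit volume, and report unidentified grains separately at every depth.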